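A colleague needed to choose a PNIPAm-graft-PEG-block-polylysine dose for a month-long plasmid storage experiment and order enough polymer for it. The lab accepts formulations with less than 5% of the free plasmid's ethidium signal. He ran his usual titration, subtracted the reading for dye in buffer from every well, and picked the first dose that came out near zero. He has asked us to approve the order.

Ethidium can lose around a quarter of its fluorescence to these copolymers even when DNA is absent. His apparent zero could therefore mask enough accessible plasmid to fail the 5% limit, making the order wrong too.

He should repeat the titration with identically handled polymer-and-dye blanks at every concentration, since the size of the loss is uncertain. For each dose, he should subtract its blank, divide by the free-plasmid reading minus dye alone, and multiply by 100. We should base the order on a dose that passes on the corrected plateau.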